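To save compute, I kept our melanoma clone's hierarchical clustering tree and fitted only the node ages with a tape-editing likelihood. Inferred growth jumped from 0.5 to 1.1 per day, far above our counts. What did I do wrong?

The likeliest mistake is re-dating a frozen clustering topology. Clustering misplaces some cells, especially if it ignores edit order or mishandles missing tapes, and an ancestor can carry only the leading edits shared by all its descendants. Those cells probably force nearly unedited ancestors, crowding divisions near the start and mimicking fast growth. That mechanism is unproven, so test the topology as below.

Before rerunning, check two settings that could also cause this. The origin should match the time since the clone was founded, with tree height constrained accordingly, and the sampling fraction should start from cells in the tree over cells in the clone. Too short a timescale or too small a fraction inflates growth. Uneven recovery can make the counted fraction misleading, so compare fixing it with estimating it. Also confirm that 1.1 is division minus death, since counts measure net growth.

To test the topology, take 100 to 200 random cells, adjust the sampling fraction, and fit them twice with identical settings, once with the tree fixed and once with it free, for example in SciPhy. If only the free run approaches your counts, you've found the problem. If both stay high, look at the priors, tape saturation and dropout being coded as unedited.

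For a cheaper final analysis, use the clustering tree only as a starting point and run several subsamples in parallel. Failing that, build UPGMA from order-aware distances, multiply every branch by clone age over root height, and fit a birth-death-sampling model with those times fixed. This omits tree uncertainty and can fail if tapes saturate or editing rates change, so check it on simulated tapes first. Either way, compare exp(growth × clone age) with your final count, and ln(2)/growth with the known doubling time.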